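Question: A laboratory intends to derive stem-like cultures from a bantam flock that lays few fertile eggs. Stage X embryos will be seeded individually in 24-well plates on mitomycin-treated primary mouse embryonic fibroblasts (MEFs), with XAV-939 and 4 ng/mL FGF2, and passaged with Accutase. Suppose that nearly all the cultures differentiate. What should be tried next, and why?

Model answer: The protocol rests on a second cell population, whose suitability has been assumed from work on other animals. Such helper cells are not defined reagents, and sharing a name such as "fibroblast" does not make two kinds equivalent. If the wrong kind is used, adjustments to everything else can fail one after another.

The helpers here are the MEFs. The laboratory risks spending its scarce eggs on dose trials and then blaming the breed. In FGF2 with WNT inhibitors, only about one chicken embryo in ten gives stem-like colonies on MEFs, while most do on the STO line. This could not be predicted from principle, and it remains unexplained.

The next attempt should therefore use STO, inactivated with 10 µg/mL mitomycin C for two hours, washed, and plated on gelatin a day early. IWR-1 should be added alongside XAV-939, since the pair works best on STO, although it cannot rescue MEF cultures. FGF2 should stay at 4 ng/mL, because 10 ng/mL or more impairs passaging. As breeds may differ, a pilot on spare embryos should come first, and even successful cultures should be expected to last just several passages.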